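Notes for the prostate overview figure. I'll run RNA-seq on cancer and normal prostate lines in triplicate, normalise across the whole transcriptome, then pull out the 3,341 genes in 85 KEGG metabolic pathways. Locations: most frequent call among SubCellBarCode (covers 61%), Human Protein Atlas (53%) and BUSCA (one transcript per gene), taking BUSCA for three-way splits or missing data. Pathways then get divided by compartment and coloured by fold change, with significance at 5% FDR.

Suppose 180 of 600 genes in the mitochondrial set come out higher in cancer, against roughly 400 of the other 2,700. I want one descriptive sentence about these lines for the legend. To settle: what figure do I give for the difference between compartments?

The counts give 180/600, or 30%, for the mitochondrial set and 400/2,700, or about 15%, for the rest. The question is whether anything upstream could manufacture that gap.

Localisation is the first candidate, since many calls will rest on BUSCA alone and some proteins occupy two compartments. However, the calls are made without reference to these expression results, so errors should mostly mix the groups and shrink the difference. If a fifth of the mitochondrial set were misassigned and behaved like the other genes, the true mitochondrial figure would be roughly 34%. Erasing the gap would require about 90 of the 180 raised genes to be wrongly labelled, with almost no corresponding errors among the remainder. That is implausible.

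Handling also deserves a look. Poly(A) selection or rRNA depletion can alter recovery of transcripts encoded by mitochondrial DNA, but only 13 of those encode proteins, far too few to explain an excess of about 90 genes. The rest are ordinary nuclear-encoded messages that pass through the same lysis, purification and library steps as the comparison set. Normalising across the whole transcriptome also avoids forcing the metabolic genes to balance one another.

Culture medium does more than keep cells alive. Normal prostate lines are often grown without serum and cancer lines with it, which can shift metabolic expression appreciably. That would matter for a claim that malignancy causes the pattern, but a description of these lines as cultured remains true, with the media stated in the methods.

The figure to give is therefore about twofold, or 15 percentage points. A suitable legend sentence is: "In these cell lines, 30% (180/600) of metabolic genes assigned to mitochondria were more highly expressed in cancer than in normal lines (5% FDR), about twice the proportion among other metabolic genes (15%, roughly 400/2,700)."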